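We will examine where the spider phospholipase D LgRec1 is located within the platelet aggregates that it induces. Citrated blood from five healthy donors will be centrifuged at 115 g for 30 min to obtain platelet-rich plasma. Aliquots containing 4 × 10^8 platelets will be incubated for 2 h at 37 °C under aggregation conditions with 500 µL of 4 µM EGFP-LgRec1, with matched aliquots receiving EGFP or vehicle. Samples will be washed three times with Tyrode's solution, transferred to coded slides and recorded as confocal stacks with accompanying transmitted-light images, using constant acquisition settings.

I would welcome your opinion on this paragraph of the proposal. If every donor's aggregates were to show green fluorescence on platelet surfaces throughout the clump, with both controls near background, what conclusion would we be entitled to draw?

Our microscope reports green emission, so let's ask what could produce it if no enzyme were bound. The controls probably won't aggregate much, which means we are comparing clumps with mostly loose platelets. Could a clump glow by itself, or simply hold fluorescent liquid? Unfixed platelets have weak autofluorescence, and a confocal section doesn't sum the whole thickness of the clump. Soluble protein should diffuse out of open gaps in seconds to minutes, so three washes should remove most of it. Any sealed pockets would look like patches, and are unlikely to outline platelets throughout every aggregate.

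Next, could the enzyme alter the membrane so that EGFP sticks? Our EGFP control doesn't test that, since its platelets never meet the enzyme. But EGFP is a soluble, negatively charged protein with little affinity for lipids, and neither making ceramide phosphate nor exposing phosphatidylserine should attract it. The tag is also covalently joined to LgRec1. To get green surfaces without enzyme, we would need both substantial cleavage and a new, wash-resistant affinity for free EGFP. That is unlikely, whereas a phospholipase associating with a membrane is expected. Untagged LgRec1 plus free EGFP would test this directly, as a useful extra control.

We would be entitled to conclude that EGFP-LgRec1 associates with platelet surfaces throughout the aggregates, in the interior as well as at the edge, and remains after washing. The images would not identify its binding partner, distinguish direct binding from binding through a plasma protein, or show that the enzyme bridges platelets.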